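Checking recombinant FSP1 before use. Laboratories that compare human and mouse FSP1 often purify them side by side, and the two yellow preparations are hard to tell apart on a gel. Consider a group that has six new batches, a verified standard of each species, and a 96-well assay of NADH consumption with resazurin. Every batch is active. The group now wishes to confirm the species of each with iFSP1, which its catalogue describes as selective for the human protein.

Test the batches near 2 μM iFSP1, after confirming that dose against both standards in the same assay. The catalogue description reflects behaviour in cells. With purified protein, selectivity is only about 40-fold, with IC50 values near 0.33 μM for human and 13 μM for mouse. A dose of 30 μM nearly abolishes human activity but also removes about 70% of mouse activity, so demanding resistance would condemn sound batches.

To calibrate, hold NADH and resazurin constant and titrate each standard over 0.01–100 μM, within the compound's solubility. Express blank-corrected rates as fractions of the solvent rate, and fit them to 1/[1 + ([I]/IC50)^h], allowing the slope h to vary. The working dose is the square root of the product of the two IC50 values. At this dose, human enzyme should keep about one seventh of its activity and mouse about six sevenths.

Derive non-overlapping acceptance ranges from independent runs containing both standards, and send ambiguous batches for intact mass measurement. The quoted potencies rest on limited data and may shift with the construct or electron acceptor, so local curves govern.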